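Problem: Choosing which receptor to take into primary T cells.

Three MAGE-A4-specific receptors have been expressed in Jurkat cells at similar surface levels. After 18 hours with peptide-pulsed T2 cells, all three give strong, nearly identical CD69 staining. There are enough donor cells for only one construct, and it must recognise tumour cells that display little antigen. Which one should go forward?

Likely cause: The tie may reflect the long incubation. CD69 levels off, giving weaker receptors time to draw even and potentially hiding a roughly tenfold sensitivity gap.

Remedy: Before committing donor cells, repeat the coculture for 4 hours across a peptide dilution series. Advance the receptor that needs the least peptide for a given CD69 signal, provided the lines respond equally to 4 hours of anti-CD3.

If the tie persists: Four hours is not a proven optimum, so sample sooner or measure CD3ζ phosphorylation. Primary cells will need a separate time course.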